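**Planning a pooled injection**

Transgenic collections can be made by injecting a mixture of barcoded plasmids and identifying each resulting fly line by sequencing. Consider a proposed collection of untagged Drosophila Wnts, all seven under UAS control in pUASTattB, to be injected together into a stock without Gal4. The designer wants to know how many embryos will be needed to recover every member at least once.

Scaling up cannot compensate for a lethal plasmid. In this backbone, untagged Wg, Wnt2, Wnt4, Wnt6 and Wnt10 can kill their driverless hosts, apparently through basal transcription, and neither lower DNA concentrations nor cooler rearing saves them. By contrast, pJFRC81-Insulated-GGA at ZH-86Fb makes the whole family recoverable.

Wg in pUASTattB succeeds for some groups and fails for others, so test constructs individually before mixing them. Compare survival and founders from 200 to 300 embryos with an inert control, redesigning any construct that kills heavily and gives no founders. Build this entire collection in the insulated vector at ZH-86Fb.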